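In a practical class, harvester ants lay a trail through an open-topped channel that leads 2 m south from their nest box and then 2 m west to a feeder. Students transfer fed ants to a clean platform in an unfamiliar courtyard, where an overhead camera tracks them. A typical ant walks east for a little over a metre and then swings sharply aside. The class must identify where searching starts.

1. Most people would first mark that swing as search. What could they miss?

They could miss a switch to the northward leg, which can occur without pheromone or familiar views.

2. Does turning well before 2 m exclude retracing?

No. Ants may switch after roughly 40–80% of that distance, so judge by bearing.

3. How should the class decide?

They should Rayleigh-test headings measured from the turns. Clustering, with north inside the mean's 95% confidence interval, supports retracing, whereas uniformity fits search. Evidence for switching covers only one species, so either outcome is possible.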